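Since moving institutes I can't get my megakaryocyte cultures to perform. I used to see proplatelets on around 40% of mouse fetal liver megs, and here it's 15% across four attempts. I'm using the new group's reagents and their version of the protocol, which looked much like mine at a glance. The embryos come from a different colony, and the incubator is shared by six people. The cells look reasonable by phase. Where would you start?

I'd start with the serum, since lots vary considerably in how well they support proplatelets. Ask your old lab for some of their serum and TPO, then split one pool of livers four ways: all new reagents, old serum only, old TPO only, and both. If serum rescues it, test a few lots and reserve the best. If TPO does, check the species, dose and storage, and make fresh aliquots with carrier protein.

Before that run, compare the protocols line by line. Look especially at embryo age (aim for E13.5, with plug morning as E0.5), seeding density, gradient day and what counts as positive. Check the medium after the gradient too, since switching straight to serum-free DMEM can raise the 24-hour yield, apparently by holding cells in G1, when proplatelets form. This doesn't help in every lab, so compare yield and viability with and without serum. Score several times across days 4 and 5, because you may simply be missing the peak.

The incubator comes next, as frequent opening disturbs temperature and pH. Put a duplicate plate in a quiet one, check the CO2 independently and fill the outer wells with PBS. A mycoplasma test is worth doing at the same time.

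I'd leave the colony until last, unless the strain has changed, say from CD-1 to C57BL/6. If your old reagents and protocol still give 15% in a quiet incubator, order timed pregnant females of your former strain and compare them directly.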